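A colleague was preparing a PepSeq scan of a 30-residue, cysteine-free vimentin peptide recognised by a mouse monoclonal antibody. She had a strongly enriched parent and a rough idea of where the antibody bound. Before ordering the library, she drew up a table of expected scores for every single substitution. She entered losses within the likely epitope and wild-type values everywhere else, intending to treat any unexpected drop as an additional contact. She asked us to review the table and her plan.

These scores arise when an antibody captures DNA-barcoded peptides and the recovered barcodes are sequenced. They measure enrichment, which can change even when every contact is intact.

Her table therefore needs two corrections. Cysteine should be entered as a loss at every position, however distant from the epitope. One might hope that a lone cysteine would improve capture by making bivalent dimers, but enrichment tends to fall. Other flanking substitutions need wide ranges on both sides of wild type, because they can move scores substantially with no consistent trend by amino acid. Her original plan would turn both effects into false contacts.

We recommended these steps.

1. Locate the epitope with overlapping peptides, then trim each end. Keep length constant by padding the opposite end with alanine, glycine, serine and threonine.
2. Assay all 19 substitutions per position in triplicate, with wild type and plenty of nonbinders. If the panel must shrink, repeat each substitution at several flanking positions.
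3. Convert counts to reads per million, bin peptides by abundance in buffer-only controls, and subtract each peptide's control mean. Calculate Z = (value − bin mean) / bin standard deviation, using each bin's 95% highest-density interval.
4. Group flanking variants by introduced amino acid and compare them with the wild-type range. Estimate the cysteine penalty as the median ratio of cysteine-variant Z to wild-type Z. The spread of the rest shows the effect of context.
5. Call a position critical only if most substitutions abolish binding, for example mean Z below 5 for at least 12 of 19. Cysteine alone never establishes a contact.
6. Check that critical positions lie within the trimmed epitope, and confirm important affinity claims by surface plasmon resonance.

The evidence for the penalty is narrow, and disulfide formation is an untested explanation. Step 4 will show whether it holds for her antibody.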